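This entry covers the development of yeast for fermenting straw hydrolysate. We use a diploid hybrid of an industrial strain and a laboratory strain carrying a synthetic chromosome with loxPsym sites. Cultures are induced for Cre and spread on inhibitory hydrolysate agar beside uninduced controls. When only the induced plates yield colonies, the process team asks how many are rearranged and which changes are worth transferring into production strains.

1. Log untested colonies as candidates. A clean control establishes dependence on induction, but says nothing about unrearranged survivors in the treated culture. Cells that avoid recombination also avoid its damage and may supply most colonies. Evidence is limited and comes from haploids, so measure this in the hybrid. For existing colonies, go to step 5.

2. Build a record of Cre activity into a host lacking other functional URA3 and LEU2 copies. Arrange these genes convergently, without start codons, between opposed wild-type loxP sites, downstream of a single promoter and start codon. Inversion heritably changes Ura+ to Leu+. These sites do not recombine with loxPsym.

3. Choose the induction time by following switching and viability, since longer exposure costs cells. Expect a little switching without inducer, and perhaps a third of cells switched after a day, depending on the strain.

4. Select for Leu+ and tolerance on the same plate. This is the main safeguard, because it removes cells in which Cre never acted. Use just enough hydrolysate to prevent parental colonies, omit leucine, and confirm that the hydrolysate does not itself supply it. Expect few survivors.

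5. Genotype a random sample, since even a switched reporter does not guarantee rearrangement. Use primers flanking loxPsym sites, because inversions may predominate. Sequence some PCR-negative isolates and examine split reads and coverage for missed events.

6. Calculate p + (1 − p)q, where p is the fraction with changes by PCR and q is the fraction of sequenced negatives that are rearranged. Give the team the counts and uncertainty, as a few genomes fix q only loosely.

7. Establish cause before transfer. Where viable spores can be obtained, backcross to wild type and follow tolerance with PCR tags distinguishing synthetic from native DNA. Seek junctions common to independent isolates and rebuild them in the parent. Check neighboring expression, since detaching a 3′ untranslated region can suppress an intact gene.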